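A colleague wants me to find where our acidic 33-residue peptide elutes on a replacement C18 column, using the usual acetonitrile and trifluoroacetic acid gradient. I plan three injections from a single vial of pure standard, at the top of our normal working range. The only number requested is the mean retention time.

A peptide like this reportedly lingers into the following injection when concentrated, even after 98% acetonitrile. That matters when peak areas are used to quantify different samples. For that work, I would insert blanks and, if needed, try 75 µg/mL protamine in standards and samples alike.

Today I only need the peak's position, and every injection comes from one vial. Any leftover peptide is the same compound joining the same peak, and I am calculating no amount from it. I'll equilibrate, make the three unspiked injections consecutively and average their retention times.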